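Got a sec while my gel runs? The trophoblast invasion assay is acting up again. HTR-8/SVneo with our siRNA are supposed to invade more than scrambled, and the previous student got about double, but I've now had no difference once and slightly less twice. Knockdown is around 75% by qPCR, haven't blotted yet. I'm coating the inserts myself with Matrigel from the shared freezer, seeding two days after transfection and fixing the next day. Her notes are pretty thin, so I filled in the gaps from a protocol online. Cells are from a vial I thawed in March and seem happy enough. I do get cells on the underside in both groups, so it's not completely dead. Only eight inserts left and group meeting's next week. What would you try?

I'd blot before spending any more inserts. A 75% drop in mRNA can leave plenty of protein, so collect lysates at 48, 72 and 96 hours. If the protein falls late, seed later. Message the previous student today too, for her Matrigel concentration, cell number, serum gradient, timing and exact siRNA, since the gaps you filled are the likeliest source of the disagreement.

Of those, I'd suspect the coating first. Matrigel varies by lot, shared stocks get thawed repeatedly, and uneven layers can bury a twofold effect. Thaw an untouched aliquot overnight on ice and use chilled tips. Without her numbers, try 100 µL at 0.2 to 0.3 mg/mL per 24-well insert, set for two hours at 37°C. Seed about 50,000 viable cells in serum-free medium over 10% FBS, check for bubbles underneath, and fix at 24 hours.

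Next come the cells. If they've been growing since March, thaw an early vial, ideally hers, and test for mycoplasma. HTR-8/SVneo is a mixed population that can drift while looking happy. A fresh vial may not be ready before the meeting, but start it now.

Once the protein is down, use four inserts for coated duplicates of scrambled and knockdown, and four for the same uncoated, all from one transfection. Plate some of each suspension in ordinary wells and count at fixation, since siRNA toxicity could explain your slight decreases. An increase only on uncoated inserts points to the coating or an effect limited to migration. Similar counts with and without Matrigel suggest it isn't forming a barrier. If neither shows an increase, try the early cells and a second, independent siRNA, because her result could have been off-target.

Order more inserts today. For group meeting, show the three runs and the blot as "not reproduced yet under these conditions." Two small decreases aren't evidence of a reversal.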